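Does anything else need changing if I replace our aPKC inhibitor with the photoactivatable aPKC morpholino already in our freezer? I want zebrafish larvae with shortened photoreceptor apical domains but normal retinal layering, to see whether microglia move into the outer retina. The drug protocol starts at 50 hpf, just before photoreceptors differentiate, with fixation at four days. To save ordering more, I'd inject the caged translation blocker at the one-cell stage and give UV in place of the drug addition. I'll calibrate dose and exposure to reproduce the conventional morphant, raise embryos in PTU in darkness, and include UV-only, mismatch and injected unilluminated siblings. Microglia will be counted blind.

The inhibitor acts on existing aPKC soon after it is added at 50 hpf. Uncaging a translation blocker at that time only stops new synthesis, leaving the protein made during the previous two days to decay. Photoreceptors begin differentiating within hours, so they may build their apical domains with the aPKC already present.

Suppose microglia stayed out of the outer retina. That could mean they ignore shortened apical domains, but it would equally follow if aPKC persisted and the domains never shortened. Dilution of the morpholino during growth adds to this risk. Reproducing the conventional morphant does not settle it, because that phenotype reflects knockdown from early development and says little about how quickly protein disappears after late illumination. All the planned controls would look normal in either case.

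Suppose microglia did move in. UV injury, general morpholino toxicity and leaky caging are addressed by the three sibling controls, PTU is shared across groups, and blind counting guards against scoring bias. However, if UV were simply brought forward to allow protein decay, aPKC might be lost while the neuroepithelium still needs it for layering. Microglia could then be responding to a disorganized retina. The swap works only if some exposure time is early enough to deplete the protein and late enough to spare lamination, and such a window is not guaranteed.

The timing therefore needs its own pilot before any microglia are counted. Uncage siblings at, for example, 24, 32, 40 and 50 hpf, stain some for retinal aPKC at about 55 to 60 hpf against unilluminated controls, and measure apical domain length and layering in the rest at four days. If a time gives reduced protein, shortened domains and normal layers, use the latest such time for the experiment and its UV controls. If none does, order more inhibitor and keep the drug protocol.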